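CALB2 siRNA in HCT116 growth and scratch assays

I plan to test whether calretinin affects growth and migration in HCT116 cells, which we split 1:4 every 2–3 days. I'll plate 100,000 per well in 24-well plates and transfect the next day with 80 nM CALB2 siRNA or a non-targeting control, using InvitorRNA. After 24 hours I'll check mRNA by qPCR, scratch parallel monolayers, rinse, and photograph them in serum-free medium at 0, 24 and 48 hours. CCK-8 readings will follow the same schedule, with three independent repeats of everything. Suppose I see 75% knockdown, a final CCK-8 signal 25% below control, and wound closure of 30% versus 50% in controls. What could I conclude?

I'll follow the siRNA first. Some stays in the medium or is trapped in endosomes, and some loads into RISC, where it is fairly stable but is shared between daughter cells. Could it run out before the last reading, about 72 hours after transfection? Splitting 1:4 every two to three days implies two or three doublings over that period, or roughly four- to eightfold dilution, and less in confluent, serum-free wells. Starting from 80 nM, silencing ordinarily lasts that long. Protein recovery also lags behind mRNA, and a modest rebound would tend to shrink the differences, so this doesn't undermine the result.

Loaded siRNA can also bind other transcripts through partial matches. That is plausible at 80 nM, and a non-targeting control doesn't share those targets. With one sequence, this limits how firmly I can assign the effects to calretinin, although the measured differences stand.

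Then I follow the cells into the numbers. CCK-8 reports total reducing activity, so a 25% drop most likely means fewer viable cells, without separating slower division from death. Could that deficit also explain the scratch? Closure is 40% lower in relative terms, and confluence and serum withdrawal restrain division, though they don't stop it in HCT116. If the monolayers start equally dense and remain intact, I'd expect growth to contribute some of the gap, but probably not all of it.

I would conclude that the CALB2 siRNA reduces viable cell signal by a quarter and wound closure by 20 percentage points, consistent with calretinin supporting growth and probably migration in HCT116. The schedule is reasonable and needs no second transfection. To make that a firm claim about calretinin itself, I'd confirm protein loss and reproduce the effects with a second siRNA or reverse them with an siRNA-resistant construct.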